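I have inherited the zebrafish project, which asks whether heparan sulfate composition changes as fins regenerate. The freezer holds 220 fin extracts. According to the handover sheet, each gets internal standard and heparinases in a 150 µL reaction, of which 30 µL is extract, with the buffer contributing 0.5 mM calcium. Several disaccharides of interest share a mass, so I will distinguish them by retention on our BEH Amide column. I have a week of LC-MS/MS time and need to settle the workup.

My answer depends on those isomers staying apart all week. Calcium-containing digests can quickly spoil BEH Amide separation, and merging peaks could pass for a change in composition. Heat will stop the enzymes, but neither heat nor ultrafiltration removes dissolved calcium. I therefore need excess EDTA for the column's sake.

First I should check the dose. Total calcium is buffer calcium + extract calcium × extract volume / digest volume. Fins contain bone, so I will measure the extracts. If they held 3 mM, the total would be 0.5 + 3 × 30/150 = 1.1 mM. EDTA must exceed that plus magnesium.

Extracts, calibrators and blanks will all be handled alike:

1. I will rinse a 30 kDa regenerated cellulose plate with water and acetonitrile and scan the rinse for peaks spaced 44 Da apart. Polyethersulfone and polypropylene plates are out because they can release PEG-like material.
2. Only after digestion, since the enzymes use calcium, I will bring EDTA to 2.5 mM. With 50 mM stock, that takes 150 × 2.5 / (50 − 2.5) = 7.9 µL.
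3. I will seal the plate, heat it at 95 °C for 10 minutes, and centrifuge at about 3,400 × g for 5 minutes.
4. I will filter the supernatant using the same spin, then mix it with an equal volume of acetonitrile in glass inserts.
5. If the column is new, I will inject processed fin pool until separation settles. That pool will also track retention, peak width and resolution throughout.

To assess ion suppression, I will compare signals with and without EDTA on a spare column. A substantial loss would mean diverting EDTA to waste or lowering it while preserving the excess.

The protection is one laboratory's unquantified observation, calcium is only the presumed culprit, and the dose is not optimized. Qualification covers cerebrospinal fluid alone, so fin extracts need their own validation.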